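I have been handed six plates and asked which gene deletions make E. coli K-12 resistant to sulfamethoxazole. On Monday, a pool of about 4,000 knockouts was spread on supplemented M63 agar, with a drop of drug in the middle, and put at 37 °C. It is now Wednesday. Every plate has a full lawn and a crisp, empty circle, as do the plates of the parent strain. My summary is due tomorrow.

Most people would write "no resistant deletions" and discard the plates. But the lawn grew where drug is scarce. Sulfonamide-resistant cells inside the circle can remain partly inhibited and need about a week to show, so six agreeing plates may all be too young. I will photograph them, write "inconclusive at 48 hours", and incubate everything until next Monday. Then I will compare library and parent zones and sequence the library colonies. Seven days is a working endpoint with no known minimum, so I will also take daily pictures.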